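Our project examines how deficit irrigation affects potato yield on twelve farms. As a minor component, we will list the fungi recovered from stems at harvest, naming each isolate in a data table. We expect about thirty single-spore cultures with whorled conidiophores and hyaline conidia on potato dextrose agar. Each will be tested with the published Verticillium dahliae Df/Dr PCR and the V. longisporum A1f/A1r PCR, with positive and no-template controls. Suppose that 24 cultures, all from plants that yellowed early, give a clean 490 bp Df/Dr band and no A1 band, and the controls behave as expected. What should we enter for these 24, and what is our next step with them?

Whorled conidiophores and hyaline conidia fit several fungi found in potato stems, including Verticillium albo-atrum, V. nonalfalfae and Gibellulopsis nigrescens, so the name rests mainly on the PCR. None of this establishes that the PCR separates V. dahliae from every fungus on that list. The missing A1 band argues against V. longisporum, and the controls show working, uncontaminated reactions. But has anything in this run challenged Df/Dr with a known lookalike? It has not, so the primers' specificity is being taken on trust. Early yellowing cannot fill the gap, because water deficit also causes it.

Whether that trust is misplaced cannot be worked out from these results. It has been found experimentally that G. nigrescens tends to yield the same 490 bp band, and that V. isaacii can too. The evidence is slender, the mechanism is unexplained, and the frequency may vary with reaction conditions. Their ITS sequences do differ from that of V. dahliae, however, and with DNA already extracted from single-spore cultures, checking is a small job even for a side project.

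List all 24 as presumptive V. dahliae for now, because a few could be misidentified. Sequence ITS from each culture, and finalise its entry according to where it groups among authenticated references for both genera.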